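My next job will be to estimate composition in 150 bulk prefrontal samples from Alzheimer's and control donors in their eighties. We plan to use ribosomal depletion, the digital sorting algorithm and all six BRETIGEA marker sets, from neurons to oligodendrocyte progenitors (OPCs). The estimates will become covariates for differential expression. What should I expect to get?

I'll be using a procedure that always answers. Such a procedure condenses conflicting inputs as readily as concordant ones, so complete output is no evidence of a successful measurement.

I should therefore get six estimates, but expect only five to be usable. In this tissue OPC markers barely track each other, with median correlations around 0.1 versus 0.4–0.8 elsewhere in the panel. Nobody knows why. An apparent OPC rise or fall could reflect my gene selection, and I could mistake it for disease biology.

I'll plan on adjusting for neurons, astrocytes, microglia, oligodendrocytes and endothelial cells, with one as reference if they sum to one. To confirm, I'll calculate median pairwise correlations among each type's top 100 markers, then compare estimates across 100 random draws of 50 from the top 500 (25 from 250 for OPCs). Types with discordant markers and unrepeatable estimates stay out.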